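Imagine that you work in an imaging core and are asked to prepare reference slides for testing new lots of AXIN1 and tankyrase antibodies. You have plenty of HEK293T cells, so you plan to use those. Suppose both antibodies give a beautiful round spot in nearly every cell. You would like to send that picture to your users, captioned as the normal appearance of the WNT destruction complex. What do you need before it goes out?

You need to know what built the spot. Two antibodies agreeing won't tell you, because both can be perfectly specific for proteins that something else has moved. The 293 family carries an adenoviral protein called E1B-55k. In HEK293, it herds endogenous AXIN1, APC, DVL2 and tankyrase into big bodies beside the nucleus, and HEK293T cells have these bodies too. You don't have to transfect anything to get them.

Now, labs disagree on what they see, and some find mostly diffuse staining, so look at your own cells. Give them fifteen minutes in 4% paraformaldehyde and fifteen in 0.1% Triton X-100. Add 2A6 against E1B-55k and H-350 against tankyrase, each at one to fifty, and follow with secondaries at one to five hundred. Both incubations take an hour at room temperature in PBS with 4% BSA. Collect wide-field Z-stacks at 63x, and go through about a hundred cells, asking whether each has a body and whether E1B-55k is in it.

Does overlap finish the job? No, it only puts the proteins in the same place. To show dependence, transfect 40 nanomolar siRNA against E1B-55k, alongside a control. Change the medium at 24 hours. At 72, lyse one set to confirm depletion on a blot, and fix the other to count again. Going by HEK293, you should lose about three quarters of the round bodies, perhaps with some rods left behind. AXIN1 and tankyrase levels stay much the same, because the proteins have simply spread out.

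Finally, stain an unrelated line that lacks E1B-55k. If you see a spot near the nucleus there, keep it. Position doesn't prove an artifact, and the viral protein may be enlarging something that normally sits at the centrosome.

So expect your beautiful spot to contain E1B-55k and depend on it. When it does, caption it as an E1B-55k-dependent body, and make your normal reference slide from the unrelated line.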